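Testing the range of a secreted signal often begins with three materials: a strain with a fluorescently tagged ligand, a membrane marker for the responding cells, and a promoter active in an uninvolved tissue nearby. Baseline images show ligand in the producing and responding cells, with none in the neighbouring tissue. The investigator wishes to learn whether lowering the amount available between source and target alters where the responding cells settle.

Demonstrate that the neighbouring tissue captures ligand before interpreting any phenotype. Image animals with and without the binder, subtract autofluorescence, and require binder-dependent accumulation near the source. An anti-GFP nanobody proven with one ligand can fail with another despite a suitable tag, producing a misleadingly normal animal.

When this happens, proceed as follows.

1. Select the receptor isoform that binds the ligand. For nematode EGL-17, this is EGL-15(5A).
2. Express a single copy in the bystander tissue with a separately translated marker, as in Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH.
3. Repeat the capture test, and examine the tissue for effects of receptor signalling.
4. Score positions once migration should be complete. For EGL-17, anticipate misplacement of about half the sex myoblasts, mostly posteriorly.
5. Quantify ligand within target outlines in z-projections. Include only correctly positioned cells, so that distance is comparable, and test sink against control at matched stages by Mann–Whitney.

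Depletion is partial, and ligands delivered solely through contacts are unsuitable. Abolishing dispersal requires another approach, such as editing the locus to tether the ligand.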